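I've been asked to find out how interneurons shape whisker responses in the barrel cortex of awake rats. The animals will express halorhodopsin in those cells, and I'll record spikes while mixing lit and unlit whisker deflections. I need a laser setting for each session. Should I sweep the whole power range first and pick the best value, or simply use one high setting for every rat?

Both options put strong light ahead of my controls. In awake mouse auditory cortex, silencing interneurons hard with halorhodopsin can erase sound responses and leave lasting bursting. That's one lab's unquantified observation, and results differ between labs, so in rats it's a risk I need to check. Mixing trials would hide it, since both kinds would be affected.

I'll take neither option. I'll record before any illumination, then climb from dim light until spontaneous firing first clearly rises, because brightness alone won't tell me the suppression. I'll keep later data only if unlit firing, burstiness and whisker responses still match that first recording.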